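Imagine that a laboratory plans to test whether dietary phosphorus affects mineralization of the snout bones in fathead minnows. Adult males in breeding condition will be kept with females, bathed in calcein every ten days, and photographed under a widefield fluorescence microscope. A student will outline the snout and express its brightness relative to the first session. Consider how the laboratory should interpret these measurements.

**1. What besides bone might contribute to the brightness?**

Breeding males carry keratinized tubercles on the snout. Bath calcein can stain the caps of such structures in fish, which is a reason to check this species before treating the whole outline as bone.

**2. Why is the first session an insufficient control?**

It cannot account for a skin contribution that changes. Where caps do stain, patches can go dark and later stain again, imitating a loss and recovery of mineral.

**3. What should the student do?**

Stain a few males per diet and view the snout from above and sideways at the bone settings. If nothing superficial glows, restain in two weeks, and keep the ordinary outline if that is also negative. If tubercles glow, compare values with and without them. Where the difference matters, first try mapping them in reflected light and fluorescence. Omit every area they occupy at any session, with a margin for glow, keep background regions outside those areas, and measure the same clear bone region in all fish.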